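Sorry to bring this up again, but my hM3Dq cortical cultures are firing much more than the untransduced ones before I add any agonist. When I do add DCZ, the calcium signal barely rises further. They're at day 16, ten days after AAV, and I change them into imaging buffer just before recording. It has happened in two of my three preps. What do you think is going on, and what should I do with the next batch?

My best bet is that hM3Dq is overexpressed and signaling without agonist, leaving DCZ little room to add anything. Differences in expression would also explain why one prep escaped. These are the causes I'd consider, in order:

1. Excess receptor is driving basal Gq activity. Try three-, ten- and thirtyfold less virus, or record five to seven days after transduction at the same culture age. If you saved reporter images, check whether the two bad preps were brighter.
2. The buffer change is setting off already excitable cultures. Record in conditioned medium first, then exchange gently into warm buffer matched for osmolality, with about 1.5 mM calcium, 1 mM magnesium and 3 to 4 mM potassium. Wait 20 to 30 minutes. If activity jumps and then settles, handling is contributing.
3. The viral load or prep is stressing the neurons. A fluorophore-only AAV with the same serotype, promoter and dose tests this, which untransduced wells can't. If it also raises firing, lower the dose or change lots.

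The quickest test on any remaining cultures is a Gq inhibitor, such as 1 µM YM-254890 for 15 to 30 minutes. If it brings transduced wells toward baseline with much less effect on controls, that supports basal signaling. Separately, add 1 µM TTX and then 100 nM DCZ. A clear calcium rise means the receptor works and network firing was masking it. Finish with 50 mM KCl to check that the indicator has headroom.

For the next batch, I'd put the virus dilutions, control AAV and untransduced wells on one plate from one dissection, with half-medium feeds on a fixed schedule. Include a vehicle addition, since pipetting alone can trigger bursts. Choose the lowest dose that gives a normal baseline and a clear DCZ response.

If no dose does both, use Cre-dependent hM3Dq with dilute Cre virus so fewer neurons drive the network, or a weaker or inducible promoter to reduce receptor per cell.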